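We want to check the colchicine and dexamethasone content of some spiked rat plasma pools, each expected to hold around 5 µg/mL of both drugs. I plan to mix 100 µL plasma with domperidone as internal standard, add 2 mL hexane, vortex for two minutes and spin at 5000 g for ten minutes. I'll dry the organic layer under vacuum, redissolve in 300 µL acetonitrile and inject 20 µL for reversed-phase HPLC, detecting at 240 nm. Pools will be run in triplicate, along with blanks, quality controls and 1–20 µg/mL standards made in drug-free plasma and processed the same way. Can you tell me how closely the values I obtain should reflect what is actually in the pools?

Standards and quality controls made in plasma correct for proportional losses, but they do not measure how much drug was recovered. An acceptable curve could therefore conceal a poor extraction, so the question is where the drug goes.

Some could be trapped in protein or left behind on redissolving. However, hexane precipitates little protein, neither drug is volatile, and both should dissolve in acetonitrile at these amounts. Even a consistent 30% loss would calibrate out and leave measurable peaks.

The partition into hexane is much more serious. Colchicine is quite water-soluble and carries an amide and several other polar groups, while dexamethasone has three hydroxyls and two ketones. Hexane offers no hydrogen bonding to replace what they lose on leaving water, and the twentyfold solvent excess is unlikely to compensate. Domperidone, a polar base, will also extract very poorly, so it cannot provide a dependable correction.

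Each aliquot contains 500 ng of each drug, giving about 33 ng per injection at complete recovery. At a rough estimate of a few percent recovery or less, that falls to around a nanogram or below, near or beneath practical UV quantification in a plasma extract. Small peaks could depend as much on carried-over plasma droplets as on partitioning, and that transfer varies between tubes. Passing controls is therefore the less likely outcome, and missing peaks or erratic calibration should be expected.

As planned, the values are unlikely to reflect the pools reliably, and there may be no quantifiable values at all. Replace hexane with ethyl acetate or dichloromethane, or precipitate with about three volumes of acetonitrile, then dry and redissolve in mobile phase. Before running the pools, compare plasma spiked before extraction with blank extract spiked afterwards, to establish recovery for all three compounds.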